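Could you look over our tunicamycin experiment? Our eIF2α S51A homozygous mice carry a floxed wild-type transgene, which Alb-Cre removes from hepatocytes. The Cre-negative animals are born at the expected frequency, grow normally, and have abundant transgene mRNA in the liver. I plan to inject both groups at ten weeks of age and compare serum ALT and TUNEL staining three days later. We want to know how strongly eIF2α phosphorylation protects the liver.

Your Cre-negative homozygotes may be partial loss-of-function mutants. Abundant mRNA can yield little wild-type protein, enough for development but too little to survive tunicamycin. Injury in both groups would then understate the protection.

Make Cre-negative heterozygous littermates carrying the transgene your controls, since they retain an endogenous wild-type allele. Pilot your dose for three days in heterozygous and homozygous carriers, with and without Cre, using frequent checks and humane endpoints. Collect before the most sensitive group declines. Analyze rescued homozygotes separately unless their signaling, injury, and survival match the heterozygotes'.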